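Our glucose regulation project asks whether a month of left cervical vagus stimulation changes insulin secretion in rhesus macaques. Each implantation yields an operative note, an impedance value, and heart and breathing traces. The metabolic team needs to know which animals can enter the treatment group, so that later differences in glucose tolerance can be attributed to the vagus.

The customary approach is to cuff the intact nerve and accept normal impedance, but this can admit animals with two nerves enclosed. Their sympathetic trunk often touches or joins the vagus, which would confound our conclusions.

1. Follow the trunk under magnification through a 3 cm exposure, because fusion can begin anywhere.
2. Separate it before cuffing, opening shared epineurium if necessary while protecting fascicles. Document its exclusion from every coil, because later analysis cannot undo joint stimulation.
3. Test under propofol with spontaneous breathing to preserve the respiratory response.
4. Apply 30-second biphasic trains (30 Hz, 100 µs per phase) upward from 0.2 mA, between rests of at least 30 seconds. Shorter trains can miss the delayed slowing.
5. Require breathing to slow reproducibly by over 20%. Do not require bradycardia, which is normally slight.
6. If the pulse quickens, inspect, reseat, and retest before enrollment. This sign of sympathetic capture has limited support, so record whether it resolves.
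7. Qualify the metabolic conclusions, because sympathetic fibers inside the vagus may still be stimulated.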